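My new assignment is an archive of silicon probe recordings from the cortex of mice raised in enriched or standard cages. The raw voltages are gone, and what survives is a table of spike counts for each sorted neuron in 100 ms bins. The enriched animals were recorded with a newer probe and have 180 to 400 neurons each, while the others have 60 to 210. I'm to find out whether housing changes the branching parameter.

These are electrical data, but they have both features that cause trouble in calcium imaging: a fixed subset of neurons and spikes summed over long intervals. Together, those can make multistep regression underestimate the branching parameter m. Bins of a few milliseconds might have spared me, but I can't recover them. Using every unit could credit enrichment for the better probe.

I'm reasoning by analogy, and the rough danger zone of under 100 neurons comes from one model, so I need to measure the effect here. For stationary recordings, I'll total the spikes per bin, compute the regression slope at each lag k, and fit b·m^k over common lags covering several decay times. Doing that for many random subsets of increasing size gives each mouse a curve.

If all are flat, I can keep everything. Otherwise I'll choose one plateau count without seeing housing labels, average the draws there, and record who falls short in each group. Nobody should take matching as proven, so I'll also try neighbouring counts, including one that restores those mice.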